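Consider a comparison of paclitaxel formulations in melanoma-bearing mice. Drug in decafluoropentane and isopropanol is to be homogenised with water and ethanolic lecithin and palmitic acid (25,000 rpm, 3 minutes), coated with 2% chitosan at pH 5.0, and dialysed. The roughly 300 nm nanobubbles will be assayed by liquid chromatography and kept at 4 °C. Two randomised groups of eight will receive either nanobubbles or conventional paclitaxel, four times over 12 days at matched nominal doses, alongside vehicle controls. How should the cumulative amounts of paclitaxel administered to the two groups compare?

Some paclitaxel will be lost during homogenisation, coating and dialysis, so the amount you weigh in will overstate what remains. However, you are assaying the finished nanobubbles by chromatography, and setting injection volumes from that concentration removes those losses from the comparison.

The remaining question is whether the preparation changes over 12 days in the fridge. Paclitaxel is chemically quite stable in cold, mildly acidic conditions, and its very low water solubility favours its staying with the lipid. The charged chitosan coat opposes aggregation, and decafluoropentane boils at about 55 °C, so it should not be lost readily from a sealed, cold vial. Even leakage or modest aggregation would leave the drug in the suspension you inject. To reduce the administered amount, it would have to degrade, stick to the vial or settle out and be left behind. As a rough illustration, a steady loss reaching 10% by the last injection would lower the cumulative dose by only about 5%. A substantial mismatch would need gross precipitation or separation, which nothing here makes likely.

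The two groups should therefore receive essentially the same cumulative amount of paclitaxel, four times the matched dose per mouse, within ordinary assay and injection error. Dose from the post-dialysis assay and resuspend gently before drawing each syringe. Checking content and size on the last day would document stability. Tumour exposure may still differ between the formulations, but that is part of what you are testing.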